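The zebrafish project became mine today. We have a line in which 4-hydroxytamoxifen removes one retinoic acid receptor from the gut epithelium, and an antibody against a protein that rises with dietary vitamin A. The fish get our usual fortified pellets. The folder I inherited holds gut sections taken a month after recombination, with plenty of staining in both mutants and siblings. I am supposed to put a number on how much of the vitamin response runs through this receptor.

Staining in these sections reflects whatever was made before recombination and survived, plus whatever was made afterwards. The pellets were driving the target while the receptor was intact, and such expression can outlast deletion by weeks. If I score these slides, I may call a necessary receptor optional. Another month's wait would not reliably settle it.

I need the target to be low when the receptor goes, so the order must be withdrawal, deletion, refeeding.

First, I'll pilot a vitamin A-free feed in normal fish, checking that staining falls and that adding the vitamin restores it. I'll start at first feeding, because stores could defeat late withdrawal, and account for live food and carotenoids as sources. Growth and health need watching throughout.

Second, I'll rear conditional fish and Cre-negative siblings on that feed and treat both with 4-hydroxytamoxifen while the signal is low.

Third, after allowing time for receptor loss, I'll move some tanks of each genotype to matched feed containing vitamin A and leave the others depleted. Without refeeding, my controls would have no signal to compare against.

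Fourth, I'll collect everything at one age, alongside continuously supplemented fish, and measure the positive fraction of epithelium, keeping strong and weak staining apart. Depleted fish should be dim, and refed controls should match the supplemented ones. If either check fails, I'll adjust the corresponding period.

Finally, I'll subtract depleted from refed signal within each genotype and calculate dependence as 1 − (mutant induction / sibling induction). I must confirm deletion before assigning any surviving response to a paralogue.

This reasoning rests on limited mouse staining evidence, so my pilot has to set the timings. My number will describe induction. The inherited slides concern maintenance, which could work differently, and I can't yet say that their signal is old protein.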